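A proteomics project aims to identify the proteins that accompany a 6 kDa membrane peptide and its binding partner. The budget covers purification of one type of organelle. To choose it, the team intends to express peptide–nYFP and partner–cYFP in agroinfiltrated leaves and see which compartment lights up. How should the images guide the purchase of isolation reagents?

Split-YFP images locate the tagged complex, and with a very small membrane protein, two reciprocal pairings can both fluoresce while one misses an organelle. Image and report both pairings with organelle markers, tagging the peptide at each end. A discrepancy could reflect an obstructed targeting signal or simply the tag's mass. For the viral protein P3a, obstruction is the likelier account, since C-terminal nYFP costs its complex the mitochondrial signal although P3a reaches mitochondria with a heavier, intact fluorescent protein there. Buy reagents after the comparison, favouring an organelle that recurs across configurations and keeping the others as provisional sites.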